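An immunologist would naturally assume that a gentle detachment reagent leaves cells unchanged. Yet prolonged, warm Accutase treatment reduces staining of the macrophage surface protein CD11b, probably by cleaving it, and the cells appear to have had less all along.

Similarly, a small RNA weakly bound to ribosomes can come loose during extraction and centrifugation. It appears to have been free, although the ribosomes themselves look excellent. Each procedure delivers its main product while losing a delicate feature.

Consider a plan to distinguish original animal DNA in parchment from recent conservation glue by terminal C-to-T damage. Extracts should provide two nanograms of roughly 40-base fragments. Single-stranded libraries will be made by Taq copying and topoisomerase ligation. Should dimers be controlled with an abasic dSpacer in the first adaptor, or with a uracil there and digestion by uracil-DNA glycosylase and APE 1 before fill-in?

Digestion would put the identifying feature through a treatment capable of removing it, and anything removed would be scored as never present. The glycosylase stands where Accutase did, the parchment's uracils resemble the marker or the loose RNA, and a healthy yield is as uninformative as intact ribosomes. Original molecules could be assigned to the glue.

In ancient extracts, this digestion can erase 3′ damage despite earlier copying, while 5′ damage, yield and mapping remain ordinary. Parchment probably behaves likewise, which digested and undigested aliquots would settle.

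Choose the dSpacer adaptor, HPLC-purified and 5′-phosphorylated, and omit both enzymes altogether. Fill the nick at 72°C for five minutes and amplify with a uracil-tolerant polymerase. Because dimer suppression is weaker at very low input, include a blank and serial dilutions, then plot substitutions from each end separately.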